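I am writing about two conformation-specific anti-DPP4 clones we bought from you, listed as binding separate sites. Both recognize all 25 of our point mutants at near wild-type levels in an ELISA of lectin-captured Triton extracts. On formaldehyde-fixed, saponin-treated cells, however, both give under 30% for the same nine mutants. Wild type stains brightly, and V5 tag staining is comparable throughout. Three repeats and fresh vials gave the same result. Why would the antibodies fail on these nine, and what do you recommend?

Most likely, the antibodies are working, and those nine mutants are largely misfolded and retained in the endoplasmic reticulum. Losing two separate epitopes with normal V5 staining points to a folding defect, and normal binding after solubilization and lectin capture does not rule one out. Why the formats disagree is less certain. Detergent may change epitope exposure, or the lectin, such as wheat germ agglutinin, may favor mature glycans and capture the folded minority, especially if the wells are saturated.

The quickest check is a V5 western of whole lysates, untreated or digested with Endo H or PNGase F. Compare the nine with wild type and two unaffected mutants, and run the lectin-bound and unbound fractions alongside. Mostly Endo H-sensitive protein, with the mature form enriched on the lectin, would support retention and selective capture.

If maturation looks normal, the mutants may be folded but unusually sensitive to fixation. Stain live cells on ice with both clones. If binding recovers to wild-type levels, stain before fixing, or try 1 to 2% formaldehyde for 10 minutes.

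For the ELISA, I recommend capturing through V5 and titrating the extracts and antibodies into the linear range, so that you compare equal amounts of total DPP4. Even then, confirm binding on cells before calling a substitution tolerated. If the results remain ambiguous, DPP4 activity per unit of V5 gives an independent check for mutations outside the active site. Expression at 30°C for 24 to 48 hours may also rescue the milder mutants. Meanwhile, please report these nine as format-dependent and possibly misfolded, and don't score the positions as epitope contacts.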